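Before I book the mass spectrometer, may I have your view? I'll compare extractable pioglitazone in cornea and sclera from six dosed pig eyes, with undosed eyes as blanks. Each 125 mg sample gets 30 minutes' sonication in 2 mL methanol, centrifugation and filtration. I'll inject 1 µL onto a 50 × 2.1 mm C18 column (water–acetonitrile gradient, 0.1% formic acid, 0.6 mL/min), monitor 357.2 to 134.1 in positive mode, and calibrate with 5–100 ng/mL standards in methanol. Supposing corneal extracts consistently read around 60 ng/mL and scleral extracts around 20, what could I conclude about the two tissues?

I start with what the detector counts: anything eluting at pioglitazone's retention time that gives 357.2 and fragments to 134.1. Could a tissue component do that? It would have to mimic tens of ng/mL, and it would also appear in the undosed eyes. The main oxidised metabolites have different precursor masses. Without drug, I would expect essentially flat traces, so clean blanks settle this.

What could hide signal? Co-eluting lipids or salts can suppress electrospray, and neither methanol standards nor unspiked blanks would reveal it. To create this difference from equal concentrations, though, sclera would have to lose two-thirds of its response relative to cornea. Each injection represents only about 60 µg of tissue, both tissues are mostly water and collagen, and the gradient should put salts before the drug and most phospholipids after it. My rough expectation is a bias of 10–20%, probably in the same direction for both. Spiking a blank extract of each tissue would measure that in the same session.

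Both readings sit comfortably within the calibration range, and 2 mL per 0.125 g gives a conversion factor of 16 mL/g. I would conclude that cornea contains about three times as much methanol-extractable pioglitazone per gram as sclera under your dosing and sampling conditions, approximately 0.96 versus 0.32 µg/g. I would book the instrument.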